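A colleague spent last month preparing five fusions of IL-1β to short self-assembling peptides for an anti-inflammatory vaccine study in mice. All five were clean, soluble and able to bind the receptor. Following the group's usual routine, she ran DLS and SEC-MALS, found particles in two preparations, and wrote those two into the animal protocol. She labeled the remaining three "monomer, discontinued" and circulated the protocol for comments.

Restore the three discontinued fusions to the candidate list. An antigen-peptide fusion may show no assembly by either technique yet elicit considerably better neutralizing responses, and this project does not demand a defined particle. Slightly slower receptor dissociation across about six SPR runs, or more lymph node signal at 72 hours than unfused cytokine, may expose differences that sizing overlooks. Those clues have little validation and should only guide priority. The deciding test is immunization, with apparent monomers included and an unfused control matched for domain boundaries, dose and adjuvant.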